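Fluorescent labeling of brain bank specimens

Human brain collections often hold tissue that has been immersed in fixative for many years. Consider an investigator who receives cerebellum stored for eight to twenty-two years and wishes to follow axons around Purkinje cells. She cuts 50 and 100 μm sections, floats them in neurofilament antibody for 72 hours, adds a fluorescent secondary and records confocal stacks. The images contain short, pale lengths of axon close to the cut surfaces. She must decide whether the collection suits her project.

The usual response is to change antibodies or attempt antigen retrieval, on the assumption that storage has ruined the epitope. Yet the same antibody will often work, with neither retrieval nor clearing, if it is simply replenished. Depletion of the solution and sluggish diffusion in cross-linked tissue are plausible explanations. A fair trial takes about eleven days.

1. Irradiate unstained sections in phosphate-buffered saline with ultraviolet light for 18–24 hours, using a 30-watt lamp or tissue culture hood. This lessens the autofluorescence that obscures faint axons.
2. Treat with 0.3% Triton X-100 for 30 minutes, and block for two hours in the same solution containing 2% horse serum.
3. Dilute the primary 1:200–1:250 in blocking solution and shake the sections in it for 72 hours at 4 °C.
4. **Discard the solution and repeat with newly prepared primary.** This step matters most. Begin with a total of two rounds at 50 μm and three at 100 μm.
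5. Wash, and incubate in secondary at room temperature for two hours. Give 100 μm sections a second, fresh application.

To establish the final schedule, process adjacent sections through one, two and three rounds. Include the specimen stored longest and controls lacking primary. Image everything under the same conditions, remove the background and graph signal against depth. Two bright faces with a dim core suggest that antibody has not reached the center. Continuous fading away from the lens suggests loss of light. Select the smallest number of rounds that shows normal-looking axons uniformly through the section. If three are insufficient, move to another neurofilament antibody.

This practice rests chiefly on qualitative observation of 50 μm sections from a limited range of material. Confirm it for each antibody at 100 μm, and regard anything thicker as untested. Whether a higher concentration or an unbroken incubation of equal length would serve as well is unknown.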